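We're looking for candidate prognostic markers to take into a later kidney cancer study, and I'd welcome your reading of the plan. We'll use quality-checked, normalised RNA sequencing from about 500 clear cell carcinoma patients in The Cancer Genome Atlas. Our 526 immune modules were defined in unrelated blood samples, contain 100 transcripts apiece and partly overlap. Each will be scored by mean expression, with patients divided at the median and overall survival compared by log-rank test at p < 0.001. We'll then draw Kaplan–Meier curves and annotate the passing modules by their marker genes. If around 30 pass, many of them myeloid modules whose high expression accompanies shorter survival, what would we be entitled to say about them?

If these candidates were to fail in your later study despite a clean analysis, I would look first at the step from module score to biological label. Transcripts that move together in blood need not do so in a kidney tumour, where malignant, stromal and endothelial cells also express many of them. For the myeloid label to be wrong, those other sources would have to drive most of a module's variation. That could happen for individual modules rich in general inflammatory or metabolic genes, but it is less likely across many modules with lineage markers, since clear cell tumours commonly contain abundant macrophages. Checking that the markers track each module's score would expose the exceptions.

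The next possibility is that the scores follow stage or grade, which a log-rank test cannot see. Some overlap is likely, and it could remove much of their added clinical value. It would not make the survival association false, though, so it affects which candidates you prioritise. A Cox model with the continuous score, stage, grade and age would help you choose.

Chance is a much weaker explanation. Testing 526 modules at p < 0.001 gives about 0.5 expected false positives, against 30 observed, for a rough false discovery rate of 2%. Shared genes make false positives arrive in clusters, but they do not raise that expected count. They do mean that your 30 hits may represent only a few distinct signals.

You would be entitled to say that these modules are associated with overall survival in this cohort, and that higher expression of myeloid-associated genes accompanies shorter survival. That makes them reasonable candidate prognostic markers, which is what you set out to find. Report hazard ratios, group the correlated modules and take representatives forward with their scoring fixed. Independent prognostic value and any causal role for myeloid cells would remain to be established.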